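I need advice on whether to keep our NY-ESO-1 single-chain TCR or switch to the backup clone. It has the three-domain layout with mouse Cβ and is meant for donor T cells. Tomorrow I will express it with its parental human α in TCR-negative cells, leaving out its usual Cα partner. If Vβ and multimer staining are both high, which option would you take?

I would keep it for now. A lone α can bring this layout to the surface, and full-length human β can remove most of that pairing, so tomorrow's test could disqualify a good receptor.

Make a CDR3α point mutant that reaches the surface with Cα but binds no multimer. Express it alone, with Cα, with parental α, and with parental α plus a human β of another Vβ family. Stain for Vβ and multimer, reading restored binding as Vα replacement. Also check your intact receptor plus Cα, with and without an unrelated α, for retained binding.

Even if β erases the restored signal, working hybrids can form in primary T cells overexpressing parental α. Test the mutant with that α in donor cells, substituting Cα as background, and measure binding and responses to pulsed peptide and processed antigen.

Advance your receptor if those results are clean. If hybrids persist, add a Vα-linker disulfide and retest, and switch clones only if that fails.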